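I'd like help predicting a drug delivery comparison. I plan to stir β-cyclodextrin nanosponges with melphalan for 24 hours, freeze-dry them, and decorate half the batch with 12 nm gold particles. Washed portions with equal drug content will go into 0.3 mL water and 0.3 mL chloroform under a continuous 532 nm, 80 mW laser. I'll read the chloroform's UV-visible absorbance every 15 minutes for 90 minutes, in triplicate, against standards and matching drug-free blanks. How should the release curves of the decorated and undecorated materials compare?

Your 12 nm gold particles should absorb strongly near 520 nm, so the 532 nm laser is well placed to heat them, whereas cyclodextrin and melphalan absorb essentially nothing there. If a reasonable fraction of the 80 mW is absorbed in such a small sample, I would roughly estimate warming of several degrees or more. That should speed diffusion and favour dissociation from the cavities.

Melphalan will also leave the sponges without heating. To hide the gold effect, passive release would need to be nearly finished by your first readings, which is unlikely for washed material holding drug within a crosslinked network. Your undecorated sample measures this contribution under the same illumination. A decorated sample kept dark would additionally show whether decoration itself loosens the drug.

The larger limitation is how much drug reaches the chloroform. Melphalan is zwitterionic near neutral pH and partitions poorly into it, and hydrolysis during aqueous loading or warming gives still more polar products. Most released material will probably stay in the water. This lowers both curves, but would erase the comparison only if the transferred amount fell below detection. Melphalan absorbs strongly near 260 nm, so roughly a microgram per millilitre should be measurable, although your margin depends on loading. Run free melphalan at your intended dose through the same two phases first, because standards made directly in solvent won't reveal this loss. If recovery is too low, assay the aqueous supernatant by HPLC.

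I expect the decorated material to give a faster rise and a higher signal over the 90 minutes, with the undecorated material showing slower, nonzero release. Both chloroform signals may be small, so treat them as a relative comparison and don't convert them to percentage released without checking recovery and how much melphalan remains intact.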